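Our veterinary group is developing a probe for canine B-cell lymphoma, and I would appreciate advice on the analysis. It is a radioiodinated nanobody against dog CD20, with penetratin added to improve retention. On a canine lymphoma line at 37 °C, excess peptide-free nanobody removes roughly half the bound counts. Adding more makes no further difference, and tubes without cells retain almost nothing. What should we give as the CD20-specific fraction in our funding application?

For now, describe that half as "blockable." Free nanobody can also displace a penetratin conjugate from cell surfaces that lack its target. Neither your plateau nor your clean tubes can reveal this, so the true CD20 share could be smaller.

The decisive experiment uses CD20-negative dog cells, ideally a knockout of your line, both with and without the excess. Run them beside the lymphoma cells at equal cell numbers, concentrations, time and temperature. Include labeled nanobody lacking penetratin, expecting nearly complete blocking and negligible binding to negative cells. Separate surface from internalized counts with cold acid, and convert to percent of added activity.

Take the decrease caused by blocker on lymphoma cells, subtract the decrease on negative cells, and divide by unblocked lymphoma binding. Quote that fraction with uncertainty from all four measurements. If blocked lymphoma cells retain more than blocked negative cells, titrate on both and label it approximate.

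This adjustment is unvalidated and draws on little evidence. Your negative cells will show whether your probe needs it.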